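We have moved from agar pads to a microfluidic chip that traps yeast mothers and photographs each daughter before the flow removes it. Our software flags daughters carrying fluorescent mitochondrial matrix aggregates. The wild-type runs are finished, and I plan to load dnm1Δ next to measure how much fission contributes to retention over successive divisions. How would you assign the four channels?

Load wild type, dnm1Δ fzo1Δ, dnm1Δ mgm1Δ and dnm1Δ. On a chip, as on a pad, the single knockout fuses its mitochondria into nets that gather aggregates, so its daughters may look deceptively clean. Use that channel only to control for shape. Base your conclusion on wild type versus dnm1Δ fzo1Δ, which stays tubular without fission. The mgm1Δ double mutant, thought to have a discontinuous matrix, tests whether leftover clustering occurs through the matrix. Record clustering alongside flagged daughters, and remember that both double mutants also remove fusion.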